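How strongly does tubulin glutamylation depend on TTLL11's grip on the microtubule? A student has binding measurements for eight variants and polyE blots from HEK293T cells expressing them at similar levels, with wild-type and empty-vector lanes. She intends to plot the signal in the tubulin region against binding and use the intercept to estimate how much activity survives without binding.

PolyE signal is a sum over all proteins bearing glutamate chains within the measured area. Here these include an unidentified TTLL11 substrate between α- and β-tubulin, whose modification persists when binding is weakened.

After loading correction and empty-vector subtraction, let wild type give tubulin signal T and middle-band signal M. The subtraction leaves M because the transfected enzyme produces it. If M is constant, a variant with true relative activity r gives rT + M. Its apparent activity is therefore

A = (rT + M)/(T + M) = f + (1 − f)r, where f = M/(T + M).

The plot thus gains a false floor and a flatter slope. If f were one third, a variant inactive on tubulin would seem one-third active, mimicking binding-independent modification.

To remove M, she must resolve the three bands, identify both tubulins with their own antibodies, and box β alone. She then plots (R_variant − R_empty)/(R_wild-type − R_empty), where R is β polyE over total tubulin. Support for a constant M is only qualitative, so she should measure it in every lane and estimate f herself.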